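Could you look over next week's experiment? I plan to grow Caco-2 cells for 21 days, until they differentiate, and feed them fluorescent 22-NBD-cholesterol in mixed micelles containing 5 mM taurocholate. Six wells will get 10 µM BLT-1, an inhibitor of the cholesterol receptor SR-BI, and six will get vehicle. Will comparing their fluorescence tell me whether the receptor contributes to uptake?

Swap your tracer for 5 µM 21-methylpyrenyl-cholesterol. In Caco-2 cells fed these micelles, BLT-1 more than halves uptake of this pyrene probe but leaves NBD uptake unchanged, so a flat NBD result cannot exclude SR-BI.

Labs differ in their findings on NBD: high doses of the absorption inhibitor ezetimibe can lower its uptake in Caco-2, as can SR-BI deletion in mouse macrophages. Test it with ezetimibe and SR-BI knockdown before calling it a passive control. Run your twelve wells with pyrene, and credit SR-BI if knockdown shrinks the drop.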